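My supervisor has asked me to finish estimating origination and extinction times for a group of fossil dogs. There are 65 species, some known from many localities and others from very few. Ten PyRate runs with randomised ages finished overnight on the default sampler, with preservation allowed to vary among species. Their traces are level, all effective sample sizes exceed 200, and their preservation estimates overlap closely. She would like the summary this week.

Is there any reason to distrust the Gamma heterogeneity option, -mG, here? The trouble I know of arises when thousands of taxa force a switch to Gibbs sampling. With -mG added, those chains can appear settled while disagreeing badly about preservation. The remedy there is to remove -mG, after which Gibbs and Metropolis-Hastings give practically the same answers.

These runs used the default sampler, which is Metropolis-Hastings, and 65 species are well within its reach. Gibbs sampling never entered the analysis. The ordinary convergence checks are also satisfied, including agreement among replicates.

I will therefore keep -mG. Species probably do differ in how readily they are preserved and found, and removing the option would throw away a sensible part of the model for no benefit.

What remains is routine. I will discard each run's burn-in, combine the ten posterior samples, and tabulate mean origination and extinction times with 95% credible intervals. My summary will name the sampler and preservation model and explain that the pooled intervals include uncertainty in fossil ages.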